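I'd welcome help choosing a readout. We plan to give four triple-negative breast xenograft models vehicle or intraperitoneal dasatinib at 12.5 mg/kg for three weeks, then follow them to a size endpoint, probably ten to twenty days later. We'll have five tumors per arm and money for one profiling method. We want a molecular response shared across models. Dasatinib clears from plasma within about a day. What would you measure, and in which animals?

Your samples will come long after clearance, but also after sustained treatment, and those facts pull in different directions. Kinetics that describe one dose can be a poor guide to tissue dosed for weeks, because they track the compound and leave out whatever has happened to the tissue.

If you assumed signaling would be normal by endpoint, you would probably dose a second cohort for early harvest, or search for a lasting trace in RNA. The first may waste mice, and the second could leave you concluding that there is no shared response.

With this regimen, Src family kinases, their substrates and other dasatinib targets can remain less phosphorylated for one to three weeks, even when transcripts show nothing in common. The evidence is limited, and no explanation is established.

I would spend the money on phosphotyrosine profiling of your endpoint tumors. Freeze them immediately, recording size and days since dosing. After isobaric labeling, enrich with phosphotyrosine antibodies and then metal affinity. Take loading corrections from the immunoprecipitation supernatant, since centering the phosphopeptides could erase a widespread drop. Express each site as a log2 ratio to its own model's vehicle mean, test across models with Benjamini–Hochberg correction, and confirm the direction in each. Finally, run kinase enrichment on the decreased phosphoproteins.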